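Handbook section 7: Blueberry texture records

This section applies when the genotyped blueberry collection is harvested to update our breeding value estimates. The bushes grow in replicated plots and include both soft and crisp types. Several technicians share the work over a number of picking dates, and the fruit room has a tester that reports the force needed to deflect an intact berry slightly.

1. Collect separate hand scores for skin and flesh alongside tester readings. In strawberry, such scores can expose genetic differences that whole-fruit compression largely misses. That evidence is slim and may not transfer to blueberry, hence step 5.

2. Train as a group, so that numbers mean the same to everyone. Rub for skin strength and squeeze for flesh firmness, scoring each from 1 (weakest) to 9 (strongest).

3. Measure ripe fruit on picking day, tester first, because fingers soften it. Note technician and date for every berry.

4. Fit each trait with genotype fixed and technician and date random. This keeps strict scorers and unusual days from distorting genotype means.

5. Compare heritabilities, using genotypic variance/(genotypic variance + residual variance/replicates). Then train genomic models on a random 80% of genotypes and correlate predictions with the remaining means, about 100 times. These checks measure genetic usefulness, which agreement between methods cannot establish.

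6. Keep both scores primary unless the tester equals them in both checks. It might among uniformly firm selections, where touch may discriminate poorly.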